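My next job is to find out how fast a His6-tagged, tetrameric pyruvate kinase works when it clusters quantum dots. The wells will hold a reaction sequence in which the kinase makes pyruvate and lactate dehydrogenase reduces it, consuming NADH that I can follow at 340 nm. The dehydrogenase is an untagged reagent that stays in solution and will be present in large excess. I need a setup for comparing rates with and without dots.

A hasty reading would treat this rate as the flux of a particle-bound cascade and send me off optimizing an assembly sequence. That concern arises when several tagged multimeric enzymes cross-link the particles together. There, as with glycolytic enzymes on nanoplatelets, pathway-order addition gives more flux than premixing and reverse order gives less. Results differ between labs, so in that case I'd add them 10 minutes apart and check against a premix.

But only my kinase binds. The dehydrogenase is free and in excess, and it merely reports the pyruvate as it appears. With one kind of enzyme on the dots, I have no binding order to choose, and an ordinary coupled assay will do.

1. I'll gently mix a fixed amount of kinase with several concentrations of dots, including none, and make three independent preparations of each.
2. I'll give them all the same assembly time, at least 3 hours at 4 °C in the dark.
3. I'll make one assay mix containing buffer, magnesium and potassium salts, ADP, NADH and the dehydrogenase, and distribute it among the wells.
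4. I'll add the kinase preparations, let the plate reach assay temperature and start with phosphoenolpyruvate. Wells containing dots but no kinase will provide the background.
5. I'll record absorbance at 340 nm without vigorous shaking and take the early linear slope. After subtracting the background slope, I'll divide its magnitude by the path length and by 6,220 per molar per centimetre to obtain the rate.
6. As in any coupled assay, I'll confirm that doubling the dehydrogenase leaves the fastest rate unchanged.

Dividing each rate by the dot-free rate will tell me what clustering does to the kinase. I'm going ahead with a single binding step and one shared assay mix.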